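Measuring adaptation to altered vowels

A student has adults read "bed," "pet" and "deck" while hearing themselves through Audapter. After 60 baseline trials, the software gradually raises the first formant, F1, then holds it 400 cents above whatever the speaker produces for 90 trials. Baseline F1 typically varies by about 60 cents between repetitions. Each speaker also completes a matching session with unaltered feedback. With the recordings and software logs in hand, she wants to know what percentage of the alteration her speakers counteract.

The usual calculation, dividing the change in production by the programmed shift, is appropriate here.

A programmed value becomes a poor guide when software is asked to shrink natural variability by pulling each vowel toward the speaker's median. The deviation meant to remain is then so small that tracking and filtering errors can dominate it. Even a setting intended to remove all deviation may leave about half, so such experiments need a gain chosen from re-measured headphone audio.

This student, however, adds the same 400 cents to every held trial. That is several times the natural variation, and nothing in her question depends on cancelling small deviations. She can proceed as follows.

1. Extract F1 from the microphone recordings. Make the routine checks for misread words and failed tracking, using the same rejection rules in both sessions.
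2. Average F1 over a consistent window, such as 40–60% of each vowel.
3. Convert each value to cents with c = 1200 × log2(F1 / baseline median), using the median for that speaker, word and session.
4. Average c over a final stretch chosen beforehand, such as the last 30 held trials, and over the corresponding unaltered trials.
5. Subtract the unaltered mean from the altered mean to allow for drift caused by prolonged repetition.
6. Compute percentage compensation as −100 × difference / 400. A speaker who lowered F1 by 100 cents relative to the unaltered session would score 25%.
7. Plot the individual scores and report their mean with a confidence interval across speakers.

Positive scores indicate opposition to the shift, and negative scores indicate that the speaker followed it. Partial compensation is normal, and she can report it as a percentage of the 400 cents she programmed.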